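**Handout: Losses during preparation**

Accutase is meant to lift cells off a dish so that their surface proteins can be measured. Yet warm, prolonged digestion lowers staining of the macrophage marker CD11b, probably because the enzymes cut it too. The cells then seem to carry less than they really did.

Gel filtration is meant to reveal whether proteins travel together. Partners held by opposite charges can separate on the way, because salt weakens their attraction while the column dilutes them. Real partners then appear not to bind.

In both, preparation removes something vulnerable, and the measurement reports only what remains.

**Exercise**

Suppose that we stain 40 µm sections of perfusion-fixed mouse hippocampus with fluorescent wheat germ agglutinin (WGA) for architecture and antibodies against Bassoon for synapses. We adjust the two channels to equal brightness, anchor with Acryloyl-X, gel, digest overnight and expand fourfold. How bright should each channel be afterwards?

**Solution**

Both labels face enzymes, as CD11b does, and dilution, as the protein partners do, so whichever is less securely held will suffer more. Acryloyl-X secures proteins through amines, and WGA happens to have few lysines. Much of it probably never joins the gel.

Average brightness scales as R/4³, where R is the fraction retained. Antibodies, with R near one half, should fall to about 1/128. WGA may fall much further, making well-stained structures look empty. Neither its starting brightness nor the antibody figure predicts its R. Labs report mixed results, so measure R from integrated, background-subtracted signal in the same anatomical volume before and after expansion, at matched settings.

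Unlike a cell harvest, this preparation needs its digestion, so give the pattern better anchors from the outset. As starting points, use biotinylated WGA at 5–20 µg/mL, then acrylamide-modified streptavidin at 10–20 µg/mL, each overnight and followed by washing. The streptavidin copolymerizes with the gel. Anchor, gel and digest, wash out the protease, and add 1 µM biotin-coupled fluorophore overnight before washing and expanding.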